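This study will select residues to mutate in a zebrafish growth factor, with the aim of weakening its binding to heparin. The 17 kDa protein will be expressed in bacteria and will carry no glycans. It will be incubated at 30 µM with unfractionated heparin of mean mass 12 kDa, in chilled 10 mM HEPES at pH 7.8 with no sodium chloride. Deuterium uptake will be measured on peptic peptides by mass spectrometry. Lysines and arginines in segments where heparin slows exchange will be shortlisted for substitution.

The conventional design compares free protein with ligand-saturated protein, but with a small protein and long heparin chains at low ionic strength, it can erase the contrast being sought. As little as an equimolar dose can lower apparent uptake along the entire sequence and leave few usable peptides. Nearly every basic residue still covered would then qualify for the shortlist, while the important ones could be missing. Laboratories do not all obtain the same result, so we will anticipate this behavior and test for it in the growth factor.

**Primary condition.** We will begin with five protein molecules per heparin chain and a 30-second label. We expect this to give a tighter footprint and fuller coverage than two per chain, with protection already visible at that early time.

**Doses.** Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × protein:chain ratio). The 5:1, 2:1 and 1:1 mixtures will thus contain 0.072, 0.18 and 0.36 mg/mL. A reference will contain none, and a further control will receive an equivalent dose only with the acid quench. Every condition will be run in triplicate.

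**Order of analysis.** Coverage will be mapped for each condition first, and lost peptides will be treated as missing data. We will then subtract the reference uptake at 30 seconds and ask whether the reductions cluster or extend throughout the protein.

**Contingencies.** Poorer data in the quench control will indicate interference after labeling, and we will test whether removing heparin ahead of digestion helps. An absence of protection at every ratio will prompt a size-exclusion binding check in the same HEPES buffer, followed by higher doses once binding is confirmed.

**Selection rule.** The equimolar condition will be retained if it is well covered and its protection is localized. Failing that, we will adopt 5:1, adjust it by titration as needed, and mutate basic residues in the segments reproducibly protected there.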